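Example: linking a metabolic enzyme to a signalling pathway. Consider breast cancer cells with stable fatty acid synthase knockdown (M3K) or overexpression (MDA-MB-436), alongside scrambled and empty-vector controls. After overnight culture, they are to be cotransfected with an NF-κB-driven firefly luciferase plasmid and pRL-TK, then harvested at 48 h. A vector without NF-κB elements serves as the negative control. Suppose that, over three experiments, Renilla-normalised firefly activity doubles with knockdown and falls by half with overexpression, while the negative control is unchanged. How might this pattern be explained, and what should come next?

Firefly luciferase reports transcription driven by NF-κB binding sites, while Renilla corrects for transfection efficiency and cell recovery. The unchanged negative control argues against a general effect on luciferase or on the normalisation.

A plasmid lacks normal chromatin, so could it misrepresent the cell's own genes? Individual targets may respond more or less strongly, depending on accessibility and partner factors. But the same reporter is used on both sides of each comparison, and it moves in opposite directions with opposite manipulations. Its artificial setting would not create that pattern.

The explanation is therefore that fatty acid synthase restrains NF-κB transcriptional activity in these cells. It might lower p65 abundance, or its lipid products might dampen upstream signalling and nuclear entry.

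The next step is to locate the effect by blotting for total, phosphorylated and nuclear p65 and for IκBα. Enzyme inhibition and palmitate rescue would test the role of catalysis, and qPCR for targets such as NFKBIA and CXCL8 would show which genes follow.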